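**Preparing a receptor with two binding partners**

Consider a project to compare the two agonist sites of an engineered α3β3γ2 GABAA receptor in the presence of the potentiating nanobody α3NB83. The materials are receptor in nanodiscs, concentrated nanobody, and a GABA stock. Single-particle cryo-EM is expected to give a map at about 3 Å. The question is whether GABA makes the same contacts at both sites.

Most people would assemble the proteins, add saturating GABA, and build two ligands. With α3NB83, that order leaves one pocket closed but lacking GABA density, even though the nanobody sits away from both. Adding the agonist first gives density in each.

Begin, therefore, by incubating the receptor with 200 µM GABA, and only then add 5 to 7 µM nanobody, which still binds. After reconstruction, find all the subunits it contacts, including those it barely touches. The contacted β subunit carries the affected pocket. Choose a display level that shows strong GABA in one site and inspect the other at that level. Build agonist only into supporting density. Closure of loop C, the lid of the site, is no substitute, nor is agreement with a GABA-bound backbone. A blank site may nevertheless have low occupancy.

Why should order matter? The likely explanation is that the nanobody tilts the β subunit and lowers the lid before GABA arrives. Blocked entry has not been established, however. Local disorder or differences between datasets could hide bound GABA, although clear density in the other pocket and in the GABA-first map argues against this. The recommended order is the same under either explanation.

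The effect is known for this nanobody at 200 µM GABA with engineered receptors in nanodiscs. To use another system or add binder first, divide one preparation into replicates of each order, including silent-binder and nonspecific-binding controls. Measure binding of the same agonist in radiolabeled form, without washes, matching grid concentrations and times. A reproducible binder-first shortfall, down to about half, indicates lost occupancy and calls for agonist first. Equal binding calls for reassessing the map before declaring a site empty. Should background require less agonist, remain near saturation, as any shortfall may then not apply to grids.

For the present comparison, add GABA first and verify both ligands before measuring contacts.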